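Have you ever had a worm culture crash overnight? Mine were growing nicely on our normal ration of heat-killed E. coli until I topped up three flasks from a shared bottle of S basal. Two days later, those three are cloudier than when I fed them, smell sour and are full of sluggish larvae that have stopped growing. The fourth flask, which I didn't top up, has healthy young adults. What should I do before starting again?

I don't keep cultures myself, but yours sound contaminated, almost certainly from the shared S basal. Heat-killed food should clear as worms eat, so rising cloudiness and a sour smell mean something is growing, using up oxygen and fouling the medium.

Pull that bottle and warn whoever shares it. Spread about 100 µl on LB plates, alongside samples of your food stock, a bad flask and the good one. Incubate at room temperature and 37 °C for two or three days, since even a clear bottle can be contaminated. If the buffer grows nothing, suspect the pipette or handling during the top-up.

Bleach and discard the three cultures, as even recovered worms would give unreliable data, then wash and autoclave the flasks. Once the fourth flask's adults are gravid, bleach them for eggs and hatch those in fresh sterile buffer. Put a few worms on NGM now as a backup.

Restart with fresh medium and food that plates clean, replacing any supplements the suspect buffer touched. Keep your own single-use aliquots of S basal, and fill flasks to no more than a fifth for good aeration. A worm-free flask of medium and food, given the same top-ups, makes a useful early warning: if it gets cloudier, something has got in.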